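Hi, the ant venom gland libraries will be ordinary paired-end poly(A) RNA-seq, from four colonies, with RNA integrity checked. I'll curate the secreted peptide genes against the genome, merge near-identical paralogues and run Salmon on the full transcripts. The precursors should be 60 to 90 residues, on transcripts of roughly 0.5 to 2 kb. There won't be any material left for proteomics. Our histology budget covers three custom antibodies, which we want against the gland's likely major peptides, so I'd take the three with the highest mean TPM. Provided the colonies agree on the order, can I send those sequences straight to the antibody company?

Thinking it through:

Several things that could scramble the ranking are already handled. Integrity checks limit degradation bias, merging paralogues stops one peptide's reads being divided among near copies, and four colonies will expose an unusual sample. Transcripts of 0.5 to 2 kb are long enough for ordinary libraries, even though their products are tiny. RNA abundance is an imperfect guide to stored peptide, but it is a reasonable way to choose likely major components.

I am less comfortable with using the full transcript lengths. Your coding regions span only about 180 to 270 bases, so most of each reference is untranslated sequence. Salmon divides by an effective length that assumes the molecules span that reference. If a gene is curated to 2 kb but most of its messages end at 0.5 kb, its TPM could be understated fourfold or more. Reads from repeats or overlapping transcription in a long UTR could distort it too. Every colony would share these errors, so agreement would not expose them. Accurate models would be fine, but only three places are available and you have no proteomics to catch a wrong choice.

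Then there is what the company would synthesize. Ant venom precursors generally contain a signal peptide and a propeptide that are removed before storage. An antibody against those regions could miss the stored product, or recognize several family members with similar leaders.

So I would use the ranking, but not send the sequences straight off. First check that read depth across the coding regions supports the same top three, favoring that depth wherever UTR coverage is very uneven. Then order against distinctive parts of the predicted mature peptides. I am confident that processing matters, while a changed ranking is a plausible risk that your existing reads can settle.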